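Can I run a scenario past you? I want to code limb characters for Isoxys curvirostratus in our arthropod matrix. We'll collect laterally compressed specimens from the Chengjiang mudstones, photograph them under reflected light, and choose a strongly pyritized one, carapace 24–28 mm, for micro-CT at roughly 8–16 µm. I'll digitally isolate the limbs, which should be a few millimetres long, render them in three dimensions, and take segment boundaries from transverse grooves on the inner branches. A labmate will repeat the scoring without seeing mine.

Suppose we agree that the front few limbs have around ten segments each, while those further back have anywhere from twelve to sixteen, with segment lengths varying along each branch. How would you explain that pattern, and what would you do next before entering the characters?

I start with the limb on the living animal, where stiff cuticle alternates with flexible joints. After burial, its muscles and membranes decay over days to weeks while pyrite forms on and within the tissues. Later it is compacted, weathered and split from the rock. Its joints can survive all this as constrictions, but it can also acquire cracks and mineral gaps, which two scorers would see equally well.

Could those create the pattern? They would have to add two to six convincing boundaries to each rear limb while largely sparing the front ones. Longer limbs could collect more breaks, but cracks usually cut at inconsistent angles or continue into neighbouring structures, and strong pyritization makes repeated gaps less likely. I can readily imagine an error of one or two segments, but a consistent regional difference is harder to manufacture. Unequal segment lengths are also normal in arthropod limbs, so they do not themselves suggest damage.

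Could the front limbs instead have lost visible joints? A 3 mm branch with sixteen segments averages roughly 190 µm per segment, or 12–24 voxels, so resolution is adequate. Overlap or a missing tip could still hide a boundary or two, but would be unlikely to leave several limbs with about the same count.

I would therefore read this as real differentiation along the body, with fewer segments in front and more subdivided limbs behind, plausibly reflecting feeding and locomotory roles. The spread from twelve to sixteen probably mixes serial variation with preservation. Before coding, I would check the grooves in the raw slices and photographs, reject any that continue into the matrix, and compare left and right partners and another specimen where available. Then I would enter anterior–posterior differentiation as present and code segment number by region in broad states, treating incomplete branches as minimum counts.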